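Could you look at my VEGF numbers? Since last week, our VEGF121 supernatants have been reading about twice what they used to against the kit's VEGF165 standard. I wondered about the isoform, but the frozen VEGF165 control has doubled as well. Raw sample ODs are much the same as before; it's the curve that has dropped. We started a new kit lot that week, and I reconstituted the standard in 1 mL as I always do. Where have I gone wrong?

Most likely the new lot's standard needs a different reconstitution volume, so your usual 1 mL made it half strength. That would double every result, including the control, without changing sample ODs.

1. Compare the new vial's mass and reconstitution instructions with the old lot's. If they differ, refit using the true concentrations. If your control returns to range, you can rescue last week's data.
2. If 1 mL was right, suspect incomplete dissolution or a bad vial. Spin down a fresh one, reconstitute and leave it for 15 minutes with gentle mixing.
3. If that also reads low, run it beside the old standard, if any remains, and send the supplier both curves and your control values.

The isoform isn't responsible. In future, overlap lots on one plate before switching.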